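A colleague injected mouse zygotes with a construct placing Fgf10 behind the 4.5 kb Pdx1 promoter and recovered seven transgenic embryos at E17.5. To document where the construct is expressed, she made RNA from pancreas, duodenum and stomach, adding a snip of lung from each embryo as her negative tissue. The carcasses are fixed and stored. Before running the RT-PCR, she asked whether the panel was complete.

An expression pattern at E17.5 reflects both where a promoter first fired and what its cargo did to those cells. Pdx1 is faintly active in lung around E12.5 and then fades. FGF10 appears to preserve and expand the expressing progenitors, so expect malformed, transgene-expressing lung in roughly half of founders. Using lung as the blank could make real signal look like contamination.

She should move lung into the test panel and use nontransgenic littermates as negatives. A snip cannot clear the organ, because sometimes only one lobe is affected. From every carcass, she should retrieve all five lobes, label them separately, and look for enlargement and widely spaced terminal branches. In situ hybridization at several levels will locate small producing clusters. Future collections should supply RNA from each lobe for transgene-specific RT-PCR.

She should then count affected founders, since recurrence implicates the construct rather than an insertion site. The maintenance explanation rests on staining alone, and she can check it by looking for persistent PDX1 alongside FGF10.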